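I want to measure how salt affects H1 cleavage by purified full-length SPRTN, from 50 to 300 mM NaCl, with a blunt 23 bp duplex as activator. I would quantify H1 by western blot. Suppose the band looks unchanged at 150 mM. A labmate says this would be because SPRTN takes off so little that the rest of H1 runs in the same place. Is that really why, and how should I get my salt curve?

That explanation is possible, but it is not settled. What is known is that at 150 mM NaCl your kind of duplex makes SPRTN release roughly 2 kDa from the labelled C-terminus of H1. A missed cut would put a false zero on your curve, so test the readout first.

Attach Cy5 to an introduced C-terminal cysteine and clear away the free dye. At 150 mM, digest this H1 with no DNA, your purified duplex, or a duplex with a 3-nucleotide overhang. Read each by blot and by fluorescence, scanning the entire unstained gel with its front still on. Tris-Tricine is the first gel to try for holding the peptide.

If only fluorescence reveals cleavage with your duplex, switch to it. If the blot reveals it, keep the blot. If neither does, call the duplex inactive toward H1 here, unless the overhang also fails, in which case troubleshoot the enzyme and gel.

Then take a two-hour time course at each salt concentration. Fit the fraction of intact H1 to F(t) = P + (1 − P)exp(−kt), with plateau P, and plot the rate constant k against salt.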